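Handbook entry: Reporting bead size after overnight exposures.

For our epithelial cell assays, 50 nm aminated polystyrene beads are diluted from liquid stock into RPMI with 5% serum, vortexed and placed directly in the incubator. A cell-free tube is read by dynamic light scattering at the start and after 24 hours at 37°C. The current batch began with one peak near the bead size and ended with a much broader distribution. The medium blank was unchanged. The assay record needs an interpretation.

A size distribution reflects how beads were handled as well as the liquid around them. Sonication can itself cluster aminated beads in serum-containing medium, but this batch was only vortexed, so the straightforward interpretation holds.

1. Record the broadening as aggregation during incubation, because the beads started well dispersed and the blank stayed stable.
2. Keep the mixing procedure and prepare suspensions just before dosing, because clusters develop with time.
3. Report both readings with the assay, because late responses may reflect exposure to clusters as well as single beads.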